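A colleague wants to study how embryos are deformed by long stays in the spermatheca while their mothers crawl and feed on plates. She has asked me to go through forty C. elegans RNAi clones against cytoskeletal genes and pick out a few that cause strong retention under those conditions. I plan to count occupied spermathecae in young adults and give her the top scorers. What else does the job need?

The thing to consider is whether I need movies. Counts can mislead when a normal score is taken to mean that a gene plays no part in contraction. Knockdown of gpb-2 is the example I remember: occupancy looks ordinary in moving worms, but close to half of transits fail once they are immobilized. If I were ruling genes out, I would film them first.

She wants strong retention in crawling mothers, though, and the count measures that very trait. A clone that trapped embryos only on a mount would be no use in her plate cultures. Passing over it costs her nothing, and I won't be saying anything about its role in contraction. My plan fits the request.

First, I'll put synchronized larvae on the forty clones, with empty vector and plc-1 RNAi in every batch. I'll keep them well fed at one temperature and have the plates coded so that I score blind.

Second, I'll leave them crawling until young adulthood and score them promptly after collection, so that the numbers reflect life on the plate. For each clone, I'll divide the occupied spermathecae by the total I can see clearly.

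Third, I'll check the controls. I expect around 20% for empty vector and nearly 100% for plc-1. If a batch is far from those values, I'll check the staging and the RNAi plates and run it again.

Fourth, I'll rank the clones and repeat the highest on fresh plates, since she needs a phenotype that she can reproduce. I'll also confirm the inserts in those clones.

Last, I'll enter the others in the table as showing no strong retention in freely moving worms, which is what I will have measured.

I'll do the counts without filming and hand her the strongest clones that repeat.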